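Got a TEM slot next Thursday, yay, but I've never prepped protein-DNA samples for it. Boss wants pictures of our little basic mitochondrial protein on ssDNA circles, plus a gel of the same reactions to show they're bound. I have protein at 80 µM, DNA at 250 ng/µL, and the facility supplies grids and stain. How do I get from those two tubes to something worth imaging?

Use the gel to pick a ratio this week, then make fresh reactions for negative staining on Thursday. Your DNA stock is about 760 µM in nucleotides. Try 20 µL reactions at 2 ng/µL (6 µM nucleotides) with 0, 0.1, 0.2, 0.4, 0.8 and 1.6 µM protein in 20 mM HEPES pH 7.5, 50 mM NaCl. Avoid phosphate, which precipitates uranyl stain. Dilute both stocks before combining to limit clumping, and incubate for 20 minutes at room temperature.

Run half on 0.8% agarose with SDS-free loading dye and post-stain with SYBR Gold. Choose the lowest dose giving a full, clean shift. Downward counts too, since compaction can speed circles up. Trailing smears or signal in the well suggest aggregates, so if that's all you get, halve both DNA and protein. Using 100 mM NaCl with 1 mM MgCl2 may also help, but that depends on the protein, so compare on the gel.

On the day, put 4 µL on a freshly glow-discharged carbon grid for a minute, blot, wash on two water drops, stain with 2% uranyl acetate for 30 seconds, blot and dry. Have staff show you the handling, as it's toxic and mildly radioactive. Include DNA-only and protein-only grids, and run the leftovers for your matching gel.

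Naked ssDNA will be nearly invisible. Dilute if grids are crowded, adsorb longer if sparse, and try 0.1% glutaraldehyde for ten minutes if complexes fall apart. If your boss wants traceable circles, ask the facility now about rotary shadowing.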